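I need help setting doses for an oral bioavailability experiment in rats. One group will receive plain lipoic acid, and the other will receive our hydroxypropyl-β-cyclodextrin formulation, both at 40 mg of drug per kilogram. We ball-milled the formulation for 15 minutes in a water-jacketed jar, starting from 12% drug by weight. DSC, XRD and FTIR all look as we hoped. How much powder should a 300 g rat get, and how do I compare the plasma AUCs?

The usual calculation divides 12 mg by 0.12 to give 100 mg, but it assumes that all the drug survived milling. Impact heating and shear can degrade lipoic acid despite the jacket, while your three characterizations still look convincing. A shortfall of a third or more is possible and would masquerade as poorer absorption. That estimate rests on little evidence, so measure your batch.

Sonicate several fresh portions in 1:1 methanol and water, filter, and run HPLC at 215 nm, using unmilled blend as an extraction control. If content is low, extract longer and assay jar and ball rinses.

Each rat needs 12 mg divided by the measured mass fraction of intact drug. A fraction of 0.08, for example, would require 150 mg. Relative bioavailability is then the formulation's AUC per actual dose divided by the plain drug's AUC per actual dose.

If the loss is substantial, remake the formulation by spray-drying or freeze-drying and assay it before dosing. Extra powder would also give the animals extra cyclodextrin and any degradation products.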